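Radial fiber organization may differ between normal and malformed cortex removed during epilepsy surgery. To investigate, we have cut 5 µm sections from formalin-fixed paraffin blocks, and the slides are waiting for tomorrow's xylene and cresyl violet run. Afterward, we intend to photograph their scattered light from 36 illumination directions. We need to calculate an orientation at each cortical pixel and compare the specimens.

The crucial detail is that these slides still contain wax. Fibers scatter sideways where refractive index changes, creating two opposite intensity peaks whose mean angle, modulo 180°, gives their direction. Less contrast means weaker peaks. After xylene, white matter peaks survive but cortical peaks become lost in noise, and cresyl violet retrieves only some.

Therefore, scan every specimen today, in paraffin, choosing an exposure that avoids saturation. Wax probably enhances contrast around unmyelinated fibers too, although the evidence is slight and the explanation unproven. Postpone staining until neighboring sections show matching cortical patterns.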